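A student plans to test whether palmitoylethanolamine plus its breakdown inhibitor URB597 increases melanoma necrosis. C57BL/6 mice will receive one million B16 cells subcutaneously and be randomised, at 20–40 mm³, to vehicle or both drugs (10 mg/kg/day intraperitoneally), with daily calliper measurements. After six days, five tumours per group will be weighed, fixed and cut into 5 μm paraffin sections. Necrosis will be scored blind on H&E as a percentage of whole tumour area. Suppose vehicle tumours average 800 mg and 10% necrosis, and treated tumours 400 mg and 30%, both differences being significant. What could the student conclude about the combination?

Consider what a B16 cell experiences as its tumour grows from about 30 mm³ to several hundred milligrams in six days. Its neighbours multiply, vessels struggle to keep up, and if it ends up much beyond 100 to 200 μm from flowing blood, it starves and dies. Necrosis therefore depends partly on tumour size, which differs between your groups. However, larger tumours usually have more of it. Your treated tumours are half the weight and three times as necrotic, so size probably works against the observed difference.

The cell might also die at its usual rate while its neighbours divide less, leaving dead tissue less diluted by new growth. Taking area fraction as a rough guide to mass, vehicle tumours contain 80 mg of necrotic and 720 mg of viable tissue, against 120 mg and 280 mg with treatment. Reduced dilution contributes to the threefold rise, but the same 80 mg in a 400 mg tumour would give only 20%. Treated tumours appear to have accumulated at least as much dead tissue from far fewer cells.

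Finally, the cell loses its blood supply at excision, waits to be weighed, and then waits for fixative to reach it. Could it become necrotic in that interval? It becomes hypoxic within minutes, but the ghost outlines and nuclear loss scored on H&E take many hours to develop. Routine handling would not create a 20-point difference, and slow fixation would affect the larger vehicle tumours more.

The student can conclude that the combination restrains B16 tumour growth and increases the necrotic fraction, here halving final weight and raising necrosis from 10% to 30%. The design does not distinguish direct killing from vascular or immune effects, and without single-drug groups it cannot show that both drugs are needed or that they act synergistically.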